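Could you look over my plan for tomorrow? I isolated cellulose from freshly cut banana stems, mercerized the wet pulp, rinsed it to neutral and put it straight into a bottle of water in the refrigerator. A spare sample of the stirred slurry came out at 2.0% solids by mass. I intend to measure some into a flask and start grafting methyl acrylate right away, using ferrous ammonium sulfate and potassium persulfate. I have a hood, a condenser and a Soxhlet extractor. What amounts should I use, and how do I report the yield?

The usual approach is to put the fiber in water and start at once, and its flaw appears when the cellulose has been dried after mercerization. Drying probably closes the pores, and grafting can be close to nil without about a day of reswelling. Your pulp went from fresh stem to storage without drying, so that concern does not apply. Go ahead tomorrow as planned.

1. Mix the slurry well and weigh out 25 g, which supplies 0.5 g of dry fiber. Add water to bring the total liquid to 100 mL. Keep this ratio constant, since it affects the yield.

2. Set the flask in the hood with the condenser fitted. You can work under air in this setup.

3. Bring it to 40 °C, add the iron salt and persulfate in equal molar amounts, and stir for 10–15 minutes. A few millimolar of each is a conventional first guess that you may need to adjust.

4. Add distilled methyl acrylate slowly to 0.24 mol/L, which is about 2.1 g. Keep the mixture at 55–65 °C for the full two hours.

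5. Rinse the product with water, remove homopolymer with acetone in the Soxhlet for 72 hours, and dry to constant weight. Extract once more to make sure the weight holds.

6. Report percent grafting as 100 × (extracted dry mass in grams − 0.5) / 0.5. Any error in your solids figure carries into this result, so sample the slurry evenly.

7. Compare infrared spectra of the product and the mercerized starting pulp. Look for growth near 1735 cm⁻¹, because leftover hemicellulose can give a band there by itself.

These settings are starting points and are not established optima for banana fiber, so run replicates. If the gain disappoints, verify the internal temperature, the persulfate dose and the heating time before setting up nitrogen. Do not count on less iron to improve it.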